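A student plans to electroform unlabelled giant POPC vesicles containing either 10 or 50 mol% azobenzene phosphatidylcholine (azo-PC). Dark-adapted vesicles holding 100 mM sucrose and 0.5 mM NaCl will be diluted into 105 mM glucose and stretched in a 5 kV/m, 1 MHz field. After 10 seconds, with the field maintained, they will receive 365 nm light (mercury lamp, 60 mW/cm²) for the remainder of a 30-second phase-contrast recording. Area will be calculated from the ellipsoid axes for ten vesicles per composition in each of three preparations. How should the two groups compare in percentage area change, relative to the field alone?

Both groups should gain area under UV, and the 50 mol% vesicles should gain roughly five times as much. Rough estimates are 2 to 3% for 10 mol% azo-PC and 10 to 15% for 50 mol%.

Dark-adapted azo-PC is mainly in the straight trans form. Light at 365 nm converts most of it to the bent cis form, which occupies more membrane area. POPC does not switch, so expansion scales approximately with the azo-PC fraction. At 60 mW/cm², conversion should level off within seconds, comfortably inside the 20-second exposure.

The salt makes the interior more conductive than the exterior, so the field draws the vesicles into prolate ellipsoids. Their volume stays essentially constant, and new area appears as further elongation.

The field also pulls out area stored in thermal undulations, which could be mistaken for expansion. However, this settles during the first 10 seconds and is included in each vesicle's field-only baseline. The subsequent increase therefore reflects photoswitching, and thirty vesicles per composition should readily resolve the difference.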